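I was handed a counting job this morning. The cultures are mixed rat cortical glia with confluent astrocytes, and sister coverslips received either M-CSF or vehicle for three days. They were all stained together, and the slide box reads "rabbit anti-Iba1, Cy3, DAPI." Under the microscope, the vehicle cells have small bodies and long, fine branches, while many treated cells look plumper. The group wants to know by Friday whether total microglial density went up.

Most people would start by counting the labeled cells and dividing by area. Is there any reason for me to do otherwise?

That goes wrong when the label depends on the state of the cell. With isolectin IB4 on an astrocyte layer, round microglia can shine while ramified ones sink into the background. Controls then come out too low, and a change in shape passes for growth. I do have astrocytes, and I do have a change in shape. But these slides were stained for Iba1, which labels both forms, and I can already see fine branches in the vehicle group. The ordinary count is right, and nothing needs restaining.

First, I will have the slides coded so that I do not know their treatments while scoring.

Second, I will choose an exposure that shows thin processes without washing out the plump cells, and keep it for the whole set.

Third, I will collect at least ten fields per culture at random stage positions, so that I am not drawn to crowded patches.

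Fourth, I will count each DAPI nucleus lying inside an Iba1-positive cell body, whatever its shape. A branch passing over an astrocyte nucleus does not qualify. For nuclei on the border, I will include those touching the top and right edges and exclude those touching the other two.

Fifth, I will divide the summed count by the summed field area to get one density for each culture.

Finally, I will break the code and compare each treated culture with its vehicle sister, using independent preparations as the replicates.

If density is higher with M-CSF, I can report more microglia per square millimeter. The count will not tell me whether division or better survival produced them, but it answers the question I was asked.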